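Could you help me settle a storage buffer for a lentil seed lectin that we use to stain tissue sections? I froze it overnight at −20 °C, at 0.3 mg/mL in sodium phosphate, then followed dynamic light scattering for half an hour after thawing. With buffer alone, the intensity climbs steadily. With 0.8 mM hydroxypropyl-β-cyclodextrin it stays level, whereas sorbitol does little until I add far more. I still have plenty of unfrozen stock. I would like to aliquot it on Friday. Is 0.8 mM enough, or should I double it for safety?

Hold off on aliquoting until you know how much lectin stays in solution. Freezing does its damage before you start recording, and the biggest particles dominate scattering. An additive that only stops those particles from growing gives a level trace even if almost all the lectin is insoluble. Submillimolar cyclodextrin does help some proteins, but preventing precipitation can take tens of times the trace-flattening dose, so doubling offers no assurance.

1. Freeze a series of each additive under your storage conditions. Include zero, start near 0.1 mM, and continue to about 100 mM cyclodextrin and a few hundred millimolar sorbitol. Keep matching unfrozen samples. If you also try polysorbate 80, stay around 0.2–0.8 mM.

2. Thaw, centrifuge and read the protein absorbance of each supernatant against its own buffer. The precipitated fraction is 1 − A/A₀, where A is that reading and A₀ is the reading for never-frozen lectin. Choose the additive and dose that bring this to zero. This is the deciding measurement, and sorbitol could win it despite its poor traces. Use one spin setting throughout, remembering that a benchtop centrifuge may remove less than an ultracentrifuge.

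3. Use your kinetics to describe aggregate growth. Fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], with v₀ the rate without additive, L the dose and h the steepness. L₅₀ is the dose that halves the rate, and it should not set your recipe.

4. Look at the earliest hydrodynamic radii. A stationary population near a micron means aggregates had already formed. Avoid number-weighted plots, which emphasize small particles even after heavy precipitation.

5. Compare the soluble lectin with unfrozen stock by sedimentation velocity, calorimetry or circular dichroism, since its assembly or fold may have changed.

Finally, stain a control section, because none of these measurements shows that the lectin still binds.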